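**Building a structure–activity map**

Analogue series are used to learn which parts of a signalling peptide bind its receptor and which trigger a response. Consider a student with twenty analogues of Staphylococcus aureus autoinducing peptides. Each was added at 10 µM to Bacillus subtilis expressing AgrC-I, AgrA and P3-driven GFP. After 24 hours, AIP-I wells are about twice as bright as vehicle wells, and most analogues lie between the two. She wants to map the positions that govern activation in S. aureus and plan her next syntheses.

A map drawn from these readings could credit inhibitors with activation. In B. subtilis, some native inhibitors stimulate AgrC-I, with AIP-III reaching around 70% of the AIP-I response. The cause is unsettled, and the evidence covers few peptides, but natural AIPs and their close analogues are the main suspects. Effect sizes also transfer poorly, since basal AgrA activity can leave only a twofold range.

The student should establish each analogue's direction before interpreting any position. She first checks background in an AgrA-only strain and titrates the inducer, watching growth and inhibitor responses. She then repeats the series with AIP-II and AIP-III as controls. Using blank-corrected fluorescence per OD600, she calculates (sample − vehicle)/(saturating AIP-I − vehicle), retaining negative scores.

The decisive experiment mixes every analogue with AIP-I. One that brightens cells alone but dims the mixture is a partial agonist in this host and possibly a native inhibitor. Ranking requires dose–response curves, because one high dose hides differences between agonists. Any substitution that will guide synthesis should be confirmed in an S. aureus reporter.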